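A fluorescent reporter in a rodent malaria parasite can light up when the DNA-binding protein TetR is present with no activating domain attached. The reason is unknown. A drug that pulls a TetR fusion off DNA therefore removes this background too, making an idle domain look active.

In cultured human cells, an enzyme clamped to an unstable reporter is meant to save it by clipping off disposal tags. A catalytically dead version, tightly clamped, saves it almost as well, possibly by covering it. In both systems, putting something in place has consequences beyond the activity being studied.

Exercise.

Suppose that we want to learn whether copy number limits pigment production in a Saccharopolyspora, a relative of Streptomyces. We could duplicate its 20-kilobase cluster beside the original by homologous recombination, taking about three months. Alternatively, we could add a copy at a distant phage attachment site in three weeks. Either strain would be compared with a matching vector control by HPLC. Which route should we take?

Solution. The quicker route bundles the tested feature with a new placement, and a control lacking both awards their combined effect to that feature. Copy number stands where the domain or catalysis stood, and the distant site where TetR or the clamped protein stood. A productive location could thus masquerade as a dosage limit. Duplication at the native locus largely avoids this, so prefer it.

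In Streptomyces, a single moved cluster can raise titer as much as two copies do, probably through its surroundings. Results conflict between laboratories, and sometimes moving achieves nothing. For this relative, it is a possibility to test.

If you take the quicker route, you cannot borrow the dead-enzyme control, because only a functioning cluster reveals a productive site. Delete the native cluster and install one verified copy at the attachment site. Ferment several clones with the other strains, and credit dosage only for what two copies add beyond it.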